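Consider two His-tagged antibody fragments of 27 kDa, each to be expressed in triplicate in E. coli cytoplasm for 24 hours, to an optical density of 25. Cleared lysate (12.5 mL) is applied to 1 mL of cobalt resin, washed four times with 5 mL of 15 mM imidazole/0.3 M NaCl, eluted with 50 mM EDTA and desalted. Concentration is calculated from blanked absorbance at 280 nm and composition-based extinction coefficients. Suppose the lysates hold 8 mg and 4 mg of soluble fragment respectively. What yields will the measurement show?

Let's follow the 8 mg and 4 mg onto the resin. A millilitre of cobalt resin typically holds roughly 10 mg or more, depending on the product, so both loads should fit, although the larger has less headroom. We then wash with 20 column volumes of 15 mM imidazole, which can remove some fragment, but an accessible His tag should mostly hold. EDTA releases what remains by stripping the cobalt, and desalting removes the cobalt–EDTA at the cost of a little protein.

Could host proteins inflate our absorbance? This is a dense lysate, but cobalt is fairly selective, the washes are stringent, and milligrams of tagged protein compete for the sites. To add 25% to the smaller yield, we would need about 1 mg of contaminants with similar absorbance. A few tenths of a milligram or less is more plausible, which probably won't even offset our handling losses. The composition-based coefficients should be good to roughly 5 to 10%.

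So we should measure yields somewhat below the true amounts, roughly 6 to 7 mg and 3 to 3.5 mg. The approximately twofold difference should survive and fairly reflect the soluble fragment in the two lysates.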